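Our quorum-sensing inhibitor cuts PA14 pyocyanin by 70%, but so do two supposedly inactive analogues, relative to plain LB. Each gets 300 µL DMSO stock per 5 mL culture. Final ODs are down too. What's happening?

It's almost certainly the DMSO. Adding 300 µL to 5 mL gives about 5.7%, enough to slow PA14 growth and suppress pyocyanin by itself. Plain LB doesn't control for that, and because pyocyanin comes on at high density, even a modest growth delay can cause a large drop.

The quickest test is to run plain LB, LB with 300 µL DMSO, and your three compounds side by side. Add DMSO alone at 0.25, 0.5, 1 and 2% to find what your assay tolerates.

- If DMSO alone gives a similar drop, remake the stocks 12 to 30 times stronger and add 10 to 25 µL per 5 mL, for 0.2 to 0.5%. Match that in every tube, including across the dose range.
- If the compounds reduce growth beyond matched DMSO, they may share some toxicity. Run a dilution series and work at concentrations that leave the growth curve unchanged.
- If the analogues still lower pyocyanin at low DMSO with normal growth, they may be active in PA14 or share an off-target effect. Check their identity and purity by LC-MS, then test them on a reporter for your intended target.

For the repeat, start at an OD600 of about 0.05, keep vessels and shaking identical because aeration strongly affects pyocyanin, and use three independent cultures. Sample in early stationary phase and again later to separate a delay from real inhibition. Extract the supernatant with chloroform, back-extract into 0.2 M HCl, and report A520 divided by OD600, relative to vehicle. A mutant in your target pathway shows what full inhibition should look like.

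If solubility forced the large volume, try a lower concentration or cyclodextrin with its own control, and check for precipitate in cell-free LB. Your inhibitor may still work, since the solvent could be hiding a real difference from the analogues.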